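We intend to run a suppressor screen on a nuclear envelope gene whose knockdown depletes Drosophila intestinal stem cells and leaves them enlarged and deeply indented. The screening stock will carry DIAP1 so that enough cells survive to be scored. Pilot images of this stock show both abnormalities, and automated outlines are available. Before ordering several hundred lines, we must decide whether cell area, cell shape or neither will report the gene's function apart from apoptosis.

The decision will rest on comparing the screening stock with flies expressing only DIAP1. This protein can itself increase stem cell area, and indentation grows with area in all genotypes. A readout validated against wild type could send us screening for suppressors of DIAP1's own effect. As support for that effect is slim, we will measure it under our conditions.

**Material.** We will dissect control, DIAP1-only, knockdown-only and screening-stock females of one age. Stem cell counts must confirm that DIAP1 limits depletion.

**Measurements.** Every outline will yield area, form factor (4π × area/perimeter²) and aspect ratio (major/minor axis). The last will flag low form factors caused by stretching.

**Area readout.** Size distributions will be inspected first. Area qualifies only if the screening stock exceeds DIAP1 alone. Similar enlargement disqualifies it as a readout, while leaving its dependence on apoptosis unresolved.

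**Size dependence.** Scatter plots and Spearman coefficients will relate form factor to area within each genotype. Unless shape is unrelated to area or the distributions coincide, we will define a shared size band, confirm comparable areas inside it, and tabulate the cells retained. We will not subtract a fixed DIAP1 offset, because shape may change faster with size under knockdown.

**Shape readout.** Guts will be the replicates. Mann–Whitney tests on their within-band medians will assess persistence against DIAP1 alone and rescue against knockdown alone. The model `form_factor ~ knockdown * DIAP1 * log(area) + (1|gut)` will supply supporting contrasts at shared areas.

**Robustness.** We will shift the band limits and also present unmatched results, since growth may belong to the true phenotype.

**Decision.** Shape qualifies if matched screening-stock cells are more indented than DIAP1-only cells and resemble knockdown-only cells, although other death pathways could still contribute. Candidate suppressors will then also be scored at matched size, so that lines that merely shrink cells are not mistaken for shape rescues. If neither readout qualifies, we will postpone the screen.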